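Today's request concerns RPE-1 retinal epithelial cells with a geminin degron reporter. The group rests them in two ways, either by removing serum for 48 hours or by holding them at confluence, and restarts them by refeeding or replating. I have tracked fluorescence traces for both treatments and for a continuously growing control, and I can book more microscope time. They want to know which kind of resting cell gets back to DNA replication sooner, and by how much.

What worries me is that the reporter shows APC/C-Cdh1 switching off, while the question is about DNA synthesis. These roughly coincide during steady cycling, but detectable synthesis trails by around an hour in MCF10A cells recovering from mitogen starvation. If my two treatments have different lags, comparing onsets could create a difference or conceal one. Support for that hour is narrow, and replication stress is only a suspected cause. I can't assume it holds for RPE-1 or after confluence, so each condition gets its own calibration.

1. I'll fit F(t) = a + b·t + c·max(0, t − t0) around the beginning of each sustained rise, taking the bend, t0, as onset. The detector must stay the same for all movies, because changing it changes the lag.
2. I'll film refed, replated and cycling wells in parallel. When many cells in a well are entering S phase, I'll give EdU for 10–15 minutes, fix at once, and link each stained nucleus to its trace.
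3. I'll sort cells by the interval from onset to fixation, starting with bins of 20–30 minutes and aiming for more than 50 cells apiece.
4. For each condition, I'll plot median EdU against that interval. The lag, d, is where the median climbs above the reporter-low G1 level and remains there.
5. I'll confirm that d is close to zero in the cycling control and similar between replicates. I'll also view individual EdU values on a log scale, since medians hide early starters and very slow synthesis may go undetected.
6. I'll calculate entry as t0 + d − release time, using each treatment's own d, and only then compare the treatments.

My report will describe these as population estimates of when synthesis becomes detectable in the first cycle. Individual cells will vary, and any uncorrected times will be labeled as APC/C-Cdh1 inactivation.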